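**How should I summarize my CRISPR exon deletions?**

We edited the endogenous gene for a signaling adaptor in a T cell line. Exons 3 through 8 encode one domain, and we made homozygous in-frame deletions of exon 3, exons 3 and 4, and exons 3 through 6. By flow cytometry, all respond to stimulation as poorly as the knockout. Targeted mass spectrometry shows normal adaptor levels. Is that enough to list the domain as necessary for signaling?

**Best answer**

An in-frame deletion joins whatever coding sequence survives, so each of your clones makes an adaptor containing an incomplete domain. All retain the piece encoded by exons 7 and 8. If that piece misfolds or inhibits its neighbors, all will fail for the same reason, and peptide abundance will not reveal it. A larger deletion could signal again.

Remove exons 3 through 8 together, checking that the junction preserves the reading frame and leaves enough linker between the flanking domains. Try a couple of nearby boundaries too, using cDNAs in the knockout if that is easier. Verify the transcript and protein level, then test independent clones. Express the response as 100 × (edited − knockout)/(parental − knockout).

A reproducible response above knockout means signaling can occur without the domain in this line, though you should report any shortfall. If every complete deletion fails while the protein still accumulates and binds its other partners, necessity is better supported. I know of no reliable estimate of how often activity returns, so list the domain as unresolved until you have checked.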